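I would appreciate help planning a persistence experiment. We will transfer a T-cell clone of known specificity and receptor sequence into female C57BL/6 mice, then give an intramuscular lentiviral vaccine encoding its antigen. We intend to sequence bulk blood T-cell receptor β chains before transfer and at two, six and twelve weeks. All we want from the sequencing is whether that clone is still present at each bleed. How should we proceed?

Bulk blood receptor data reflect the vector as well as its cargo: in mice, a first lentiviral dose can reduce diversity roughly tenfold even when it encodes no antigen. Anyone inferring an antigen response from such narrowing needs a matched empty-vector group. You, however, are looking up a known receptor, and its sequence identifies your clone whatever the surrounding repertoire does. Ordinary clone tracking will answer your question.

Define the clone by its V segment, J segment and CDR3 nucleotide sequence, and check the pre-transfer samples for background matches. Keep RNA input and depth consistent across bleeds. Use unique dual indexes, and prepare any library from the pure clone separately, so that stray reads are not mistaken for surviving cells.

For each mouse and date, give the matching count, its frequency and the detection limit. Describe a sample without matches as having no detectable clone in blood. Keep the design as it stands, and score the clone as persisting wherever its sequence is clearly above background.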